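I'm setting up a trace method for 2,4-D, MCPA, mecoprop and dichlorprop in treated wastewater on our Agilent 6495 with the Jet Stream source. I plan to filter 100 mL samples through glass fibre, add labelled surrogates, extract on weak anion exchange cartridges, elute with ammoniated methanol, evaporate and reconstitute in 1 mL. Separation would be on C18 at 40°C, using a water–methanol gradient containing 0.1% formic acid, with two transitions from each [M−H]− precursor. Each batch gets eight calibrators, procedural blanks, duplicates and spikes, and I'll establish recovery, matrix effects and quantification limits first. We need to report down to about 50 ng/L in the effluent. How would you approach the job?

Working back from the reporting limit, 50 ng/L in 100 mL gives 5 ng, or 5 ng/mL in the final extract. An assumed 5 µL injection puts about 25 pg on the column, whereas I would roughly expect this instrument to quantify a picogram or less. That leaves room for considerable losses.

Some of that margin could go in the source. Formic acid and effluent organic matter can suppress negative ionisation, and phenoxy acids readily fragment to their phenolates in a hot source or energetic ion funnel, depleting the intended precursor. Still, even a combined tenfold loss should leave a usable signal, and ordinary tuning on the intact precursors and the planned quantification limit study would expose anything worse. The acid also helps retain these compounds on C18, so I see no reason to replace it in advance.

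Cartridge capacity looks tighter. A 150 mg bed offers roughly 0.1 milliequivalents of exchange sites, while 100 mL of effluent could contain several times that in inorganic anions. However, the usual polymeric weak anion exchangers also retain aromatic acids hydrophobically, so salt does not displace them one for one. Any important breakthrough would appear in the effluent recovery tests and as weak surrogate signals.

Filtering before adding surrogates leaves that step uncorrected, but with pKa values near three, these herbicides are soluble anions in effluent and should barely stick to glass fibre or solids. Evaporation from ammoniated methanol should lose little because their volatility is low. Their precursor masses differ, and chromatography with two transitions provides reasonable protection against interferences.

I would go ahead as planned, beginning with the recovery, matrix effect and quantification limit work you describe. I am fairly confident that 50 ng/L is achievable for the dissolved acids, and the remaining risks are ones your validation should reveal.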